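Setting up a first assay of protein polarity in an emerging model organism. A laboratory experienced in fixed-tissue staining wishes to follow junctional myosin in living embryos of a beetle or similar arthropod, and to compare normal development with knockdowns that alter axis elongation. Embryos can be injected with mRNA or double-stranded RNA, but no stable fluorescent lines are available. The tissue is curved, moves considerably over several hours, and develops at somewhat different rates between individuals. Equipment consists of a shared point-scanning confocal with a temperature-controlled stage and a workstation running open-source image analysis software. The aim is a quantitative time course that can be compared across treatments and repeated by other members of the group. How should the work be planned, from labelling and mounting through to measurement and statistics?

I would use Tribolium if possible, and establish live labelling before attempting knockdowns.

- Inject early syncytial embryos with capped mRNAs for fluorescent myosin regulatory light chain and a membrane marker, starting around 0.5 to 1 µg/µl. Check against phosphomyosin staining and uninjected hatching rates.
- Add double-stranded RNA at about 1 µg/µl, with an unrelated control and a second nonoverlapping fragment.
- Mount dechorionated embryos under halocarbon oil on coverslips at a fixed temperature near 30°C. Take low-power 40× stacks every three to five minutes, tiling to allow for movement.
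- Extract the surface with LocalZProjector, segment with Tissue Analyzer and measure background-subtracted intensity against junction angle in flatter regions.
- Calculate each cell's polarity amplitude before averaging, and its orientation separately, since altered elongation can rotate junctions and shift axis-based scores without changing recruitment. This may not hold in your species, so check both readouts.
- Align time to a landmark independent of elongation, and compare 10 to 15 embryos per treatment over three days, with embryos as replicates.

If labelling fails, use staged fixed embryos.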